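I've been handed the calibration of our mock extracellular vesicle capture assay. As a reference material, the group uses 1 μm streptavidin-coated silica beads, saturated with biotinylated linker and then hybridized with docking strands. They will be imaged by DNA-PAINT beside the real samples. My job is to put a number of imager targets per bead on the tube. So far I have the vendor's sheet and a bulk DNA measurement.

I could copy either number, but neither tells me what an imager can reach. This linker-first assembly can leave hundreds of usable sites where capacity promises a thousand times more. That evidence comes from a single product, so I can't just divide by a thousand for my silica beads. I need their own count.

I'll image entire beads with HILO and astigmatism. Assuming our origami on-rate of 10⁶ M⁻¹ s⁻¹, 400 pM for 40 minutes gives n = k_on × c × t = 0.96 visits per site. If spots overlap, I'll dilute.

After clustering each bead, I'll collapse consecutive detections of a spot into one event. Some sites will fire twice and others never, so I'll simulate event totals across site numbers, including the off-rate, and read the curve backward. Events divided by 0.96 should come close.

I want agreement at a second concentration and few events with noncomplementary strands. Then I'll label the tube with the median and spread of origami-equivalent accessible sites, plus the on-rate, since those checks cannot validate it.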